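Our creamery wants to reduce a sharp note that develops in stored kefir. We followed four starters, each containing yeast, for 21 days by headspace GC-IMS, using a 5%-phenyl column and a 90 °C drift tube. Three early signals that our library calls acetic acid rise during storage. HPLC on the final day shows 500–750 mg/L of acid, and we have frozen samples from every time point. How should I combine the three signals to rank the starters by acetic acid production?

Base that ranking on HPLC of the frozen samples until the signals are verified. On this column type, IMS may show no acetic acid even around 700 mg/L, while ethyl acetate can fill two of its positions and diacetyl the third. Summing them could make you reject a starter for its fruity or buttery aroma. This does not happen in every laboratory and the evidence is sparse, so test your instrument.

Begin with individual standards of those three compounds and ethanol. Mark shared positions, including ethanol's long tails at roughly 1.05 and 1.14 times the reactant ion drift time.

The most important run is a similar cultured milk with little yeast and at least 750 mg/L of assayed acid. You could instead spike an early kefir sample to that level or higher at matched pH. If the signals neither emerge nor increase, their rise during storage probably has another source. Tentatively reassign only those matching your ester or diacetyl standards, flag overlaps and analyze those trends separately from the HPLC acid values.

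Confirm by GC-MS if you can. Diacetyl is the easier target, and a scan beginning above m/z 47 misses the acid's ions at 43 and 45 and the ester's at 43.

If the standards overlap, remeasure on a polar column or optimize the drift tube, provided it tolerates the heat. Run 50 ppm acid with 0.1 ppm diacetyl throughout 60–140 °C, looking out for a mixed dimer. Warming brings diacetyl forward relative to the acid, so it may leave one peak only to meet another. Use the lowest temperature that resolves them, which may be near 120 °C. Extra heat raises noise and need not reveal more acid.

Repeat the standards under the final conditions and confirm separation in your most alcoholic kefir, examining ethyl acetate separately. Then compare each compound's trend with tasting scores before choosing a starter.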